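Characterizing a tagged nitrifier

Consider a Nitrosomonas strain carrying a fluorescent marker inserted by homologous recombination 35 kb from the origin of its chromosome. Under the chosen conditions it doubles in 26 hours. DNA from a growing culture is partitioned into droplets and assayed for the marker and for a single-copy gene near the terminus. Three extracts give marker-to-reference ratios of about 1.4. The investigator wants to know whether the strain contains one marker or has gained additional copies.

These data cannot yet decide the question. During steady exponential growth, a single insertion gives

marker/reference = 2^[(C/τ)(x_reference − x_marker)],

where C is replication time, τ is doubling time, and x runs from 0 at the origin to 1 at the terminus. A large τ does not guarantee a small exponent. If replication occupied 13 of the 26 hours, one marker would read about 1.4. Fork speeds taken from other species cannot exclude this.

The remedy is to make the positional difference almost zero. Select a single-copy gene within about 10 kb of the marker, outside the homology arms and absent from the vector. Assay the two together, convert each channel using λ = −ln(negative droplets/total droplets), and report λ_marker/λ_neighbor.

Because bias in slow growers is poorly documented, measure it in replicate wild-type cultures at a matching growth stage. Native site/neighbor sets the single-copy range, while neighbor/terminus quantifies the bias. A marker/neighbor value near 1, with neighbor/terminus similarly elevated in both strains, supports one insertion. Sequencing or PCR across the locus confirms the structure.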